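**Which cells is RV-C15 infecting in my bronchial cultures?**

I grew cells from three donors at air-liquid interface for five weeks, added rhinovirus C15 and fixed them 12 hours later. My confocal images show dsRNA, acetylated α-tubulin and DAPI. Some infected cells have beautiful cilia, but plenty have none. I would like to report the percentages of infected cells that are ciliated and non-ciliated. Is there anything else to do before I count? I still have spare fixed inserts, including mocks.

**Best answer:** Stain those spares for FOXJ1 as well. By 12 hours, infected ciliated cells can lose apical tubulin while keeping this lineage transcription factor, so you would miscount them as non-ciliated. Call each infected cell with a FOXJ1-positive nucleus ciliated, even if it is bald. Include and flag clearly tufted FOXJ1-negative cells. Record tubulin separately as apical, dispersed or absent.

Results differ between labs, so check that FOXJ1-positive cells lack tufts more often when infected than in your mocks. That would favor damage over immaturity.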